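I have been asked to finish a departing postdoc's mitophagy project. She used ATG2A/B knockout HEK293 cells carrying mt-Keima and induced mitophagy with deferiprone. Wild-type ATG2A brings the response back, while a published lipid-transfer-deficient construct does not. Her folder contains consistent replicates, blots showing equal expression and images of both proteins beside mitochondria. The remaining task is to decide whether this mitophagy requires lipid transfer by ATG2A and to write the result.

The construct's name tells me what it was designed to lose. I also need to know what it kept. ATG2A tethers membranes, and a mutant could sit in the expected spot while failing to secure the opposing membrane. Every replicate would then fail, and I would be blaming transfer without having isolated it.

Several mutants of this class reportedly have tethering defects. The basis is just one short in vitro observation with no quantification, so I know neither their severity nor whether they matter in cells. It gives me reason to check, but no reason to call transfer unnecessary.

First, I will look for a tethering measurement on our precise substitutions in a relevant setting. If I find none, I will purify both proteins and image fluorescent liposomes collecting on bead-bound membranes. This is the deciding experiment. I will vary the concentration so that a plateau cannot disguise weak capture, and leave protein out of one sample because native vesicles may catch liposomes anyway.

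Next comes transfer, which would be ambiguous alone because it drops whenever tethering weakens. I will match lipid composition, vesicle size and partners, remembering that WIPI4 and membrane-anchored LC3B boost both functions. My donors will contain 2% each of NBD- and rhodamine-labelled lipid, and I will express NBD fluorescence as a fraction of the reading after detergent.

For transfer on beads, I must allow for how much donor is attached. I will take R = (dequenching dye signal − bleed-through) / quencher-channel signal and divide it by R from the protein-free sample. A result above one means more dequenching than binding explains. Should I use lipid retention after washing, I will need to show that the tether comes off and back it up with dequenching.

If the mutant tethers normally but cannot transfer, I can argue that this mitophagy requires transfer. Otherwise, and for now, my draft reads: "The mutated residues serve a function in mitophagy beyond targeting. This could be lipid transfer, but we cannot exclude a defect in membrane tethering."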